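Why would two unrelated genes appear to move together? According to my reading on RNA sequencing, counts are scaled by each sample's total reads, on the assumption that every gene follows that total. Genes that don't follow it inherit a trend from the divisor, and two such genes can become correlated. Any shared divisor could leave that imprint.

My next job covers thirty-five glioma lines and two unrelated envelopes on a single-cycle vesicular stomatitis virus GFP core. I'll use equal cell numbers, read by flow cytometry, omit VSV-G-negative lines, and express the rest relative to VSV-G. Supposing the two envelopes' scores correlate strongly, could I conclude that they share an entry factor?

Both my scores would contain the same divisor, and its independent variation would push them up and down together. The envelopes are my two genes, and VSV-G is my read total. Lines with poor VSV-G entry would score high for both, suggesting a shared factor that needn't exist. My filter could also remove informative lines.

I had assumed that failing VSV-G meant a block after entry. But a few lines that fail it are efficiently infected through other glycoproteins, so their block is probably specific to VSV-G entry. I'll test all thirty-five with everything and retain any where some envelope reproducibly exceeds dose-matched envelope-free background. Each stock's unsaturated titre will be compared with its own on one susceptible line, with VSV-G plotted separately. Even a surviving correlation could reflect support for the core, so I'd test a candidate factor by knockdown.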